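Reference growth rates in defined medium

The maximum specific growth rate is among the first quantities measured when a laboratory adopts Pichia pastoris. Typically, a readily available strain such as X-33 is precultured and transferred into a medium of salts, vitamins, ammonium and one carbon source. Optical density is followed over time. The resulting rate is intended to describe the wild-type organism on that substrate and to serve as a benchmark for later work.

The ability to grow without a nutrient does not guarantee growth at full speed. X-33 passes selection on histidine-free plates, yet its His4 has glycine in place of the conserved cysteine 557. It is a bradytroph, whose unsupplemented rate may be set by histidine synthesis.

For a wild-type benchmark, choose Y-11430 (CBS7435). X-33 descends from the mutagenized strain GS115, and no supplement reverses its 70-plus other mutations or its altered cell wall.

When X-33 itself is the subject, include filter-sterilized L-histidine from the preculture onward, starting at 40 mg/L for 5 g/L glucose. Denser cultures need more, since each gram of glucose yields roughly 0.5 g of dry cells and each gram of cells requires about 10–15 mg of histidine.

Grow replicates with none, the chosen dose and twice that dose. Sample hourly, and take µ from the linear region of ln(OD) against time. The dose suffices when doubling it leaves µ unchanged. The size of the error from omitting histidine is not well established, so determine it locally as 1 − µ(without)/µ(with). Always state the strain and supplement beside the rate.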